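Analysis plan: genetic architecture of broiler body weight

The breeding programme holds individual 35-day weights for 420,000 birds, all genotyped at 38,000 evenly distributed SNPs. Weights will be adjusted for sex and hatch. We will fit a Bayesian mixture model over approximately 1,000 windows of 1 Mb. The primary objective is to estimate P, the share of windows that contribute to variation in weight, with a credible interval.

Direct estimation of P becomes unreliable when markers vastly outnumber phenotypes. Windows then probably have enough freedom to absorb noise, and a common-variance model may switch on almost all of them. That circumstance calls for learning P from a reduced marker set before fixing it in the complete analysis.

Here there are about eleven weighed birds for every SNP, and an average window holds only 38 markers. We will therefore estimate P directly from the complete panel in a single stage.

P will receive a uniform prior and be updated from Beta(1 + w, 1 + W − w), with W the total number of windows and w the number currently in the model. SNP effects will have one common variance, because individual window variances would give the model two interchangeable ways of silencing a region.

As routine diagnostics, we will run chains from dispersed initial values, inspect their traces and calculate effective sample sizes. Once they have converged, we will pool the draws after burn-in and report the posterior mean and 95% credible interval.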